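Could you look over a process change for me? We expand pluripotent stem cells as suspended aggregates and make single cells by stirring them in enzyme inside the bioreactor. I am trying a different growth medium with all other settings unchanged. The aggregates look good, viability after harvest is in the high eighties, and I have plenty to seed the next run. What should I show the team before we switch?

A viability percentage describes only the cells that reach the counter, so yours could conceal losing a third or more. Show the team recovery in both media. Just before harvesting, sample the evenly suspended culture and dissociate that sample gently, unstirred, for the same enzyme time. Use its count to estimate the vessel's contents, and express your harvest as a percentage of that estimate. If the new medium falls well short, digestion time alone cannot explain it. Greater shear sensitivity is plausible but unconfirmed, so test gentler agitation before switching.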